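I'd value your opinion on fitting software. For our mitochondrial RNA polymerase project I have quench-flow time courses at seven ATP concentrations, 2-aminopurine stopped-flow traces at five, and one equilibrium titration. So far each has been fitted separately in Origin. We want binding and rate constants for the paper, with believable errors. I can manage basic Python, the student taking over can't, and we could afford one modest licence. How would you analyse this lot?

I'd buy KinTek Explorer and fit everything globally to one mechanism. It handles all three data types and needs no programming, which suits your student. Ask for an academic quote.

Start with ATP binding followed by chemistry, using your Origin results as initial guesses. Fit the raw data with fluorescence scaling factors, weighting by measured noise and checking that the dense stopped-flow traces don't swamp the quench data. Add a conformational step only if the residuals demand it, and confirm that 2-aminopurine leaves the rates unchanged before sharing constants between substrates.

Report FitSpace confidence limits, since standard errors flatter correlated parameters, and give bounds for poorly constrained rates.

COPASI is the free alternative with a graphical interface. Python with lmfit also works, but would be harder to hand over.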